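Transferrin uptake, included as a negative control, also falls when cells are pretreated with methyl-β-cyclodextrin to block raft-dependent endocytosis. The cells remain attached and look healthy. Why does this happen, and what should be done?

This is most likely a real effect of cholesterol depletion, because MβCD is not selective for raft pathways. Clathrin-coated pits also need cholesterol to invaginate, so transferrin uptake commonly falls at 5 to 10 mM even in healthy-looking cells. Under these conditions, reduced uptake of your cargo doesn't show that it uses rafts.

Titrate first, trying 0, 1, 2.5 and 5 mM for 15 to 30 minutes at 37°C in serum-free medium. Wash out the MβCD and measure both cargoes, still without serum, which would resupply cholesterol. A five-minute pulse of fluorescent transferrin at 10 to 25 µg/ml limits the contribution of recycling, and a cold acid wash removes surface signal. You want a dose that lowers cholesterol and inhibits a raft-dependent control, such as a GPI-anchored protein, while sparing transferrin. Some cell lines have no such window.

The other possibility is that fewer receptors are available at the surface. Check by binding transferrin at 4°C in parallel wells. Normal or increased binding with low uptake means internalisation is blocked, whereas a proportional fall in both means you should normalise uptake to surface binding. Give every condition the same serum starvation, since leftover serum transferrin can compete with the probe.

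If the two cargoes can't be separated, try filipin at about 1 to 5 µg/ml or nystatin at 25 to 50 µg/ml for 30 minutes. These often spare clathrin uptake, although you should keep the transferrin control and check for membrane leakage. Cholesterol add-back is useful for showing reversibility, but it rescues both routes and so cannot distinguish them. It may also mask removal of phosphatidylcholine and sphingolipids by MβCD. Their loss varies with cells and conditions, so measure them too if you want to attribute the effect specifically to cholesterol.

The stronger test is to block clathrin directly, using AP-2 knockdown or the AP180 C-terminal fragment. If transferrin uptake collapses while your cargo still enters, you have good evidence for a clathrin-independent route, and caveolin-1 knockdown can then test for caveolae. Dynamin inhibitors won't settle it, because both clathrin and caveolar uptake need dynamin.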